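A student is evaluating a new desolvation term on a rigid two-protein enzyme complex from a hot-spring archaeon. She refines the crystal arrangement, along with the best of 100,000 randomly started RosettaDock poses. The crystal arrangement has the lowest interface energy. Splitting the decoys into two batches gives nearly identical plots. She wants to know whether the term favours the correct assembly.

Question 1: Which pose had a head start? The native began inside its funnel. Rivals had to be found by luck, so deeper ones may be missing.

Question 2: Do matching batches settle it? No, both can miss the same basins. Polishing their best clusters would not reach those either.

Question 3: What should she do? She should run independent low-resolution replica-exchange simulations, discard the hottest level and interchain scores above +10, and refine everything else like the native. A provisional pass requires converged runs with the native basin clearly lowest.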